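An immunologist would naturally assume that tissue should be digested into single cells before its T cells are stimulated. With mouse dura, the brain's outer membrane, that order reportedly leaves fewer alive, possibly because freshly digested cells tolerate stimulation badly. Gaining access to cells can change how they take the next test.

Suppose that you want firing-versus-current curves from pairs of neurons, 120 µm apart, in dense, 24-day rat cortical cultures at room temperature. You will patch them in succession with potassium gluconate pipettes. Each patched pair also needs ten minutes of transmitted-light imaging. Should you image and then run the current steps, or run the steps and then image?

Here too, reaching the cells disturbs them just before a challenge, and cells still reacting to one stimulus answer the next differently.

| Part | Dura | Neurons |
|---|---|---|
| Access | Digestion | Pipette approach and seal |
| Challenge | Chemical stimulation | Current steps |
| Distortion | Fewer survivors | Extra spikes |

Steps run first would overstate normal excitability. Unlike dead T cells, however, these neurons recover, so the test can still follow the handling.

Image first. Approaching and sealing mechanically triggers a calcium wave, leaving responding neighbours firing about a quarter more a minute or two later. Their input resistance stays unchanged, and bath solution in the pipette does not prevent the wave. Note the time of the second seal and allow ten minutes, never fewer than five, before measuring either cell, including cell-attached spike logging. Restart the clock after any further approach.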